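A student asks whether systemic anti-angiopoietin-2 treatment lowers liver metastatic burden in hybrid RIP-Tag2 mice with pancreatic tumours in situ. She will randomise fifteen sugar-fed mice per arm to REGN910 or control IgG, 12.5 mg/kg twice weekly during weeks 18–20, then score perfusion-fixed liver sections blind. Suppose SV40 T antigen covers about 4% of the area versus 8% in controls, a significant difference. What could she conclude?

Consider a tumour cell during weeks 18 to 20. If it is still in the pancreas, it experiences angiopoietin-2 blockade through changes in nearby vessels, which may limit its growth or escape. If it is already in the liver, it depends on vessels exposed to the same antibody. Reduced seeding from the primary could therefore contribute to a lower liver burden. To explain the whole halving, newly arriving cells would need to account for at least half the control tumour area within about two weeks. That seems unlikely, because recent arrivals are tiny and established deposits dominate area. Other indirect effects of the primary remain possible, but all would still be effects of systemic treatment, which is what the student is asking about.

The cell must also remain recognisable when scored. Its T antigen is driven by the insulin promoter, so treatment-induced hypoxia or dedifferentiation could conceivably reduce staining without removing tumour. About half the tumour area would have to become undetectable, however. These cells depend on T antigen for proliferation, and unstained deposits would still be visible histologically. In its last minutes, the cell experiences anaesthesia and perfusion, which are too brief to deplete this nuclear protein and are the same in both arms. Sugar feeding, which buffers the hypoglycaemia caused by the tumours, is also shared.

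She could conclude that systemic REGN910 during weeks 18–20 lowered liver metastatic burden by about half relative to control IgG, from 8% to 4% of section area, in mice with their pancreatic tumours in place. The result does not establish that existing metastases shrank or that the antibody acted directly in the liver, but neither claim is needed to answer her question.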